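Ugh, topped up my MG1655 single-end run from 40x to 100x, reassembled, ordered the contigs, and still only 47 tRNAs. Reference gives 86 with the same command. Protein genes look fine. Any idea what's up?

Most likely it's lost repeats. Many E. coli tRNAs sit in rRNA operons or tandem arrays that short single-end reads can't resolve at any depth. Contigs break there and ordering can discard the small pieces, so whole loci tend to vanish, leaving no copy. Getting about half is unsurprising, though it varies with read length and assembler.

1. Scan the raw assembly, before filtering or ordering. If the count rises, keep the unplaced contigs, though some genes will still be missing.
2. Map your reads to the reference, keeping multimappers. Normal depth over the missing tRNAs confirms an assembly artefact. Missing glutamate tRNAs are a good clue, as all four sit in rRNA operons.

If you just need the gene set, use the reference and check your strain's differences with breseq. For a complete assembly of your own, add about 50x Nanopore reads. More short reads won't help.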